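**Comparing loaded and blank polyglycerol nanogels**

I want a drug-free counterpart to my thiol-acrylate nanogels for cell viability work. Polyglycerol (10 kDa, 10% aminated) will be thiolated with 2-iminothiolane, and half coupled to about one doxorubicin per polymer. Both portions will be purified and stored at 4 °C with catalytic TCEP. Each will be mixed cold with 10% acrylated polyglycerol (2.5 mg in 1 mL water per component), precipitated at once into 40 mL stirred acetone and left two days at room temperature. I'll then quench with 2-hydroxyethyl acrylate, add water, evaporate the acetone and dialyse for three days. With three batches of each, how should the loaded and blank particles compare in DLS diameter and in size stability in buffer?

Particle size in this process is set mainly when the aqueous polymers meet acetone and collapse into small domains, which crosslinking then fixes. Polymer concentration, solvent ratio and mixing are the same for both preparations. One doxorubicin adds roughly 5 to 8% to the thiolated polymer's mass, depending on the linker, and only about half that to the total solids, so precipitation should remain governed by polyglycerol.

Thiol oxidation could in principle leave particles held together by reducible disulfides, since catalytic TCEP offers only finite protection. To matter, however, oxidation would have to consume most thiols before they met acrylate. Cold storage slows it, and precipitation concentrates the thiols alongside abundant acrylate, favouring Michael addition over uncatalysed air oxidation. Some disulfides may form, but they are unlikely to carry the network. They would also occur in both preparations and remain intact in ordinary non-reducing buffer.

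A second consideration is that drug coupling uses a thiol that the blank retains. A 10 kDa polyglycerol with 10% amination carries roughly 13 amines, so reasonable thiolation provides several thiols per molecule. Losing one would be serious if only two or three were available, but here it should at most loosen the network slightly. The hydroxyethyl acrylate quench caps leftover thiols in both, limiting later bridging between particles.

Loaded and blank nanogels should therefore have similar DLS diameters, as a rough estimate 100 to 200 nm, with any systematic difference likely comparable to the variation among batches. Both should hold their size in neutral buffer over the days needed for viability work. Doxorubicin is a pendant group, so even its gradual loss would not dismantle the network. The blank is a suitable drug-free counterpart as planned.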